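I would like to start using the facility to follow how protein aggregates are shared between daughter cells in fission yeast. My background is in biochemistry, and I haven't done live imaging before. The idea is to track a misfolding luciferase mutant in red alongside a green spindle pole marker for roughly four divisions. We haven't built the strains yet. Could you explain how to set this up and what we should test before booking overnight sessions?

Start by building the strains and testing them in short daytime sessions. Four divisions take roughly 10 to 12 hours at 30°C, so the main challenge is keeping cells healthy under illumination.

1. Tag Sid4 at its own locus with mNeonGreen or GFP, since it marks spindle poles throughout the cycle. Integrate a single copy of luciferase fused to mScarlet-I under a moderate promoter, because plasmid copy number varies. Make single-color strains to check bleed-through and a wild-type luciferase fusion to check for tag-driven clumping.

2. Establish aggregation using snapshots. Grow cells to an OD600 of 0.2 to 0.5 in filter-sterilized, supplemented EMM, which fluoresces less than YES. Try 15 to 30 minutes at 38 to 42°C, choosing the mildest treatment that gives countable foci and lets division resume.

3. Practice mounting cells in a glass-bottom dish coated with soybean lectin, under about 2 mL of medium. Seed sparsely, since each cell becomes sixteen. If daughters drift away, use a sealed 2% agarose pad. Microfluidics is better if you need medium changes.

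4. Arrange training on a spinning disk or sensitive widefield microscope with hardware autofocus and a 60x or 100x oil objective. Start with nine planes 0.5 µm apart every five minutes, using low power and 50 to 100 ms exposures. Warm the enclosure for at least an hour to limit drift.

5. Run a four-hour pilot, comparing illuminated fields with others imaged only in brightfield. Division timing and length at division, normally about 14 µm, should match. If cells slow down or foci fade, reduce the light or image less often.

6. Analyze that pilot in Fiji, checking that you can follow lineages and measure each daughter's share of background-subtracted aggregate fluorescence.

Once growth, focus and signal hold steady, book one overnight trial with about ten positions, allowing extra time for heat shock recovery. Capture brightfield at every time point so you can see septa and track old and new cell ends.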